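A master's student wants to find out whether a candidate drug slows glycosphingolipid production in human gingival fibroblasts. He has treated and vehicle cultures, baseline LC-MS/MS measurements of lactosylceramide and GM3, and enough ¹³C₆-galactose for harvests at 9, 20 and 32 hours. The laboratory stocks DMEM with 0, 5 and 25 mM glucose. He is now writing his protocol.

**Which bottle should he choose, and why?**

He should take the 25 mM DMEM and supplement it with 2.5 mM tracer, skipping starvation. The other two promise less competition from unlabeled sugar, but both reportedly yield much poorer labeling. A plausible, unproven reason is that fibroblasts rely on glucose for energy, ceramide and sialic acid.

**Each lipid contains one galactose. Is recording M+6 therefore sufficient?**

No, because an epimerase turns labeled UDP-galactose into UDP-glucose, which supplies the other hexose. Even against a tenfold glucose excess, he should expect about seven in ten labeled molecules, or more, to be M+12. He must record and sum both forms, using unlabeled m/z + 6.02 and + 12.04 for singly charged ions.

**How can he verify these choices?**

Vehicle cultures should accumulate label over time, chiefly as M+12. Since evidence for the medium choice is slim, he can also incubate cells in all three media for 24 hours with identical tracer. He should compare labeled lipid per milligram of protein alongside percentage labeling, as these can disagree.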